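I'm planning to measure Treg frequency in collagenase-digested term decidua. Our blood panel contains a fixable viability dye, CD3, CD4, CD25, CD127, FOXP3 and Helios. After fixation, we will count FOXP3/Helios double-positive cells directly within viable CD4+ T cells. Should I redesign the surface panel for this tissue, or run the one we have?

Dead cells are the usual concern after digestion, but your viability dye handles those.

Moving a blood panel into tissue raises another possibility: a familiar marker may disqualify real cells with an unfamiliar phenotype. Some decidual Tregs express CD127, which is why live sorts may do better with CD25-high CD26-low Tregs and broadly gated CD25-low/intermediate conventional cells. Experience varies among labs, so that choice needs checking if you ever sort.

The loss happens only when CD127 is used to exclude cells, however, and nothing in your gating does that. A CD127-positive Treg reaches your FOXP3/Helios plot like any other.

Run your existing panel, and report double-positive cells as a percentage of viable CD4+ T cells.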